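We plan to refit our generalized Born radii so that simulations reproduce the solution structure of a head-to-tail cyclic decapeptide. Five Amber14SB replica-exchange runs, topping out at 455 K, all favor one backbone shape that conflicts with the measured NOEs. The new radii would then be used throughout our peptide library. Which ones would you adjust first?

Tuning radii against a reproducible mismatch assumes equilibrium, yet all five runs may be caught behind the same coupled ψ flip. You could build a sampling error into your whole library. Freeze the radii and raise the ceiling until the mismatched torsions cross back and forth. If the shape fades at 300 K, trapping is implicated. Also test simulated tempering and Amber96 ψ terms, one at a time. Consider refitting only if it stays dominant despite reversible crossings. Meanwhile, predict structures by pooling different protocols, which tend to share the native basin but not their errors.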